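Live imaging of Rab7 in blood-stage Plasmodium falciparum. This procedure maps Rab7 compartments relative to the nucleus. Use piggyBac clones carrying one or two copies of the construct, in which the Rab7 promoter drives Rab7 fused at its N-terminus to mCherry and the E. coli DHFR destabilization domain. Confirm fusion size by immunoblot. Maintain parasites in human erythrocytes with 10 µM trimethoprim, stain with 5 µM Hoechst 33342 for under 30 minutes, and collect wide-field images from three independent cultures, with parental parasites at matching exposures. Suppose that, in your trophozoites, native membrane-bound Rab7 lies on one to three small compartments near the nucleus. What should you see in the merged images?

Let's start with what the fusion needs in order to follow native Rab7. Membrane attachment depends on prenylation of the C-terminal cysteines, which our N-terminal tag leaves free. Trimethoprim stabilizes the fusion, and Rab7 normally cycles between membranes and a soluble pool, so we expect some diffuse fluorescence too.

Could the tag make spots of its own? Parental parasites lack the tag, so subtracting their background would not cancel that error, and a correctly sized band would not exclude it. However, mCherry is largely monomeric, the destabilization domain has its ligand, and one or two copies under the Rab7 promoter should give modest expression. Aggregates would have to rival the real compartments in brightness to change our picture, which is unlikely under these conditions. A prenylation-defective fusion would test this if we needed formal proof of membrane anchoring.

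We should also ask whether the parental background really matches. Trimethoprim is an antifolate, and 10 µM can inhibit parasites lacking a resistant DHFR, such as the human DHFR marker commonly used in piggyBac constructs. Clones maintained in it evidently tolerate it, but the parent may not, so we should grow a sensitive parent without drug and match the stages. That lets us compare background around the haemozoin fairly. The drug difference itself should contribute essentially no red fluorescence, and it does not change where we expect the fusion to be.

In the merged trophozoite images, we should therefore see one to three small red mCherry spots close to, but distinct from, the blue Hoechst-stained nucleus, over a fainter diffuse signal in the parasite cytoplasm. Some spots may appear to overlap the nuclear edge because wide-field imaging collects light from above and below the focal plane. Parental parasites should show nuclei without comparable red spots.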